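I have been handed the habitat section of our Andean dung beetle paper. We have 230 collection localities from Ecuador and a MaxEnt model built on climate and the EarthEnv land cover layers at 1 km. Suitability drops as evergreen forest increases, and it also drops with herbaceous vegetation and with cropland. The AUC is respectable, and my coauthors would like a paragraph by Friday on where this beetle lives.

My first thought was "edge specialist", but three contrasting classes fall and nothing rises. EarthEnv merges several classified maps, so its scores blend cover with agreement. Wherever those maps conflict, every class scores modestly. A beetle collected on cloudy, badly mapped slopes would seem to dislike everything, and the AUC could still be good.

So I need one more raster before I write. For each pixel I'll take the largest class score, C = max(p1, ..., pK), leaving out open water but keeping the land classes we never modelled. I'll put it beside the suitability map and compare C at our localities with C at the background points. No accepted threshold exists, so the background is my yardstick.

If the best sites sit at low C, I can only say that suitability peaks where land cover is uncertain. True mosaics, vegetation that fits no class and mapping errors would all look like that. A Shannon index from these layers won't help, since disagreement inflates it too. I'll ask for the collectors' site descriptions and finer independent imagery.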